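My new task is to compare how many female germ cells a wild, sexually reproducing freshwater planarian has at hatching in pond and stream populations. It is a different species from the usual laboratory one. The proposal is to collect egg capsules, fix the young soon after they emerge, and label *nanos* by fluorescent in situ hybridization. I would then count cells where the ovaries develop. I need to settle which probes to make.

A lone *nanos* probe leaves me no way to check what I am counting. In day-old sexual *Schmidtea mediterranea* stained with tyramide amplification, only about 40% of *nanos*+ cells in the ovary-forming region have detectable *piwi-1*, the germ cell and neoblast marker. The count there changes about 2.5-fold depending on whether I require both. My species may or may not share that gap, but a second probe is cheap insurance.

I will first costain several hatchlings from each population at the age I intend to count. Neoblasts lying equally deep must show clear *piwi-1* before I call any cell negative. Then I will score the channels separately in confocal stacks and work out what share of *nanos*+ cells have both signals.

If nearly all do, *nanos* will serve. If many don't, I will try comparing the populations on double positives, with the remainder tabulated as unidentified. I won't borrow the 40% figure, or switch to *klf4l*, which overlooks almost half of the female double positives in *S. mediterranea* hatchlings.

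I am making probes for this species' *nanos* and *piwi-1*.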